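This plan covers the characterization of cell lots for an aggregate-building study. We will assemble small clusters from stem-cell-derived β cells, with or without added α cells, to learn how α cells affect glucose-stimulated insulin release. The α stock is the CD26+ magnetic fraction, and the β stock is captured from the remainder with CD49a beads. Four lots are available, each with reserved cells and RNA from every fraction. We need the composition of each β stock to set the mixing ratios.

The main lot test will be a C-peptide and somatostatin co-stain with DAPI. CD49a capture can bring δ cells into the β stock, and their somatostatin restrains insulin release. A routine C-peptide and NKX6.1 stain would count β cells without revealing that an inhibitory cell type was present. Such carryover is not seen consistently between laboratories, so we will assume no value and test every lot.

The operator will score at least 400 well-separated cells as positive for C-peptide alone, somatostatin alone, both or neither. Each count will be divided by total nuclei, n, giving a fraction p with a 95% margin of about 1.96 × √(p(1−p)/n). Mixing ratios will use the C-peptide-only fraction, and the somatostatin-only fraction will be recorded as δ content.

INS, GCG and SST qPCR across the two stocks and the flow-through will show where each population went. Persistent GCG or many unstained cells will prompt glucagon and SLC18A1 staining.

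Stocks with substantial carryover will be designated β-enriched with δ cells. Secretion will be compared within lots and reported beside δ content.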